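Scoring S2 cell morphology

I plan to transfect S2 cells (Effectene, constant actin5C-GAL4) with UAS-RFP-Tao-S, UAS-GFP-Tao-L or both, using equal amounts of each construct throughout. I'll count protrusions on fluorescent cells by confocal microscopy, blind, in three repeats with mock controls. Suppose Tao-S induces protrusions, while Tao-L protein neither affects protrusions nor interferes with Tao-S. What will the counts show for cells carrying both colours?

The count depends on how much Tao-S reaches each scored cell, so the useful route runs from plasmid to protein to image. The plasmids are first packaged together in Effectene complexes. Some remain in the medium or are degraded in endosomes, but cells that take up one construct usually receive the others. Adding Tao-L raises the total DNA, which could alter delivery unless the reagent is scaled or empty vector balances the single transfections.

In the nucleus, both UAS constructs draw on the same GAL4, and their transcripts then share ribosomes. The Tao-L construct could therefore lower Tao-S expression even though its protein is inert. If a shared resource were fully limiting, Tao-S would fall by roughly half. However, actin5C is a strong promoter, and plasmid uptake already varies by tenfold or more between cells. Halving expression would erase the phenotype only if most scored cells sat just above a sharp threshold, and nothing here suggests that. A modest reduction is possible, but a large one is unlikely.

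At the microscope, dim cells are left out. Requiring two visible colours tends to select well-transfected cells, which works against any loss from competition. Because RFP is fused to Tao-S, red intensity also gives a direct estimate of the dose in each cell. The remaining concern is visibility, since a second fluorophore could reveal thin protrusions that one alone misses. Scoring every group, including the nonfluorescent mock cells, with a common actin stain in a separate channel removes that difference.

Cells carrying both colours should therefore show about as many protrusions as cells with Tao-S alone, and clearly more than Tao-L or mock cells, which should resemble each other. Any small shortfall should disappear when cells of similar RFP intensity are compared.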